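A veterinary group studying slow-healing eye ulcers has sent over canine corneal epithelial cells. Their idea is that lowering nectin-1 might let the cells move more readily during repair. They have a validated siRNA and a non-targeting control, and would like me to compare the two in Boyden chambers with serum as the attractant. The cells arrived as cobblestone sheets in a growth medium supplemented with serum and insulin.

Those sheets will be single cells by the time I've harvested them. If I offer serum at once, the controls may get through the pores before rejoining their neighbours, looking just as mobile as the silenced cells. I need to give them their junctions back first, which takes both crowding and time.

My starting point is 120,000 washed cells per cm² of membrane, followed by 12 hours in the chamber with unsupplemented medium above and below. The insulin must go along with the serum, since it and IGF1 can suppress junction assembly. Next morning I'll carry the inserts over to wells of 10% serum without disturbing the layer, allow 10–24 hours if the cells prove slow, and calculate silenced over control counts for each experiment.

The basis for this is melanoma work, and dog cornea may behave differently. I'll first check survival and border E-cadherin after starvation. I'll also include thinly seeded and freshly seeded versions of both groups, starved equally long. If contacts are the brake, those controls should catch up with the knockdown.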